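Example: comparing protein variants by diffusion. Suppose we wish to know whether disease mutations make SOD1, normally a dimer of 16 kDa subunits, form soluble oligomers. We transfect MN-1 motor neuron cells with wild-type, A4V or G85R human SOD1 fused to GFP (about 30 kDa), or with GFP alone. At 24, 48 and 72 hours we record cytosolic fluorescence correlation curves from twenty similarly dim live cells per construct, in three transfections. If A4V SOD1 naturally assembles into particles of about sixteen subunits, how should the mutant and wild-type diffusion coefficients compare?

Each tagged subunit is about 46 kDa, making a wild-type dimer 92 kDa and a sixteen-subunit particle about 740 kDa. For compact particles, diffusion scales inversely with the cube root of mass, so eightfold more mass halves the coefficient.

The bulky tag might conceivably drive assembly itself. However, GFP self-associates with a dissociation constant of roughly 100 μM, whereas dim cells suitable for correlation measurements contain roughly 10 to 100 nM. That thousandfold gap makes GFP-driven clustering unlikely. The wild type carries the same tag, and the mutant is assumed here to assemble naturally anyway.

Endogenous mouse SOD1, probably present at micromolar levels, could also replace tagged subunits. In the extreme of one tag per particle, the masses become about 62 and 286 kDa, giving a diffusion ratio near 0.6. This only modestly narrows the difference.

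The A4V particles should therefore diffuse about half as fast as wild-type dimers, for example roughly 8 versus 16 μm²/s, with transit times about twice as long. If only part of the mutant assembles, the fitted average will lie between these values, weighted towards the brighter oligomers.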